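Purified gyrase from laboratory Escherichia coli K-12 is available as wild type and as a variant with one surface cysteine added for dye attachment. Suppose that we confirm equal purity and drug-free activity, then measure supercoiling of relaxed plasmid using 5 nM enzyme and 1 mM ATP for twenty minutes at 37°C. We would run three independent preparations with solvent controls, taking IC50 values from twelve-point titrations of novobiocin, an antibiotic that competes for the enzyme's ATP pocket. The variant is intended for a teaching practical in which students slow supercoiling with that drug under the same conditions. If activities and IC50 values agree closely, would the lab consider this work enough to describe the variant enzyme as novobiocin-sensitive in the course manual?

Novobiocin competes with ATP, so my first question is whether 1 mM ATP could hide sensitivity. Gyrase's Km for ATP is a few tenths of a millimolar, which means competition raises the IC50 roughly fourfold above the inhibition constant. With binding around ten nanomolar, I would expect inhibition at tens to perhaps hundreds of nanomolar. Twelve points in threefold steps span over five orders of magnitude, easily covering that, and the students will use the same ATP concentration anyway.

Could the enzyme soak up the drug and make different affinities look alike? At 5 nM gyrase there are about 10 nM binding sites, so half occupancy removes around 5 nM novobiocin. That is a modest share of the expected IC50. It might blur a small affinity difference, but a resistant variant needing tens of times more drug would remain obvious.

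I also wonder about conditions drifting over twenty minutes. If each enzyme hydrolyses about two ATP molecules per second, 5 nM consumes roughly 12 micromolar in 1,200 seconds, around one percent of the supply. The competition therefore stays essentially constant. The uninhibited reaction might finish early and shift the apparent IC50 upward, but matched activities would make that shift similar for both enzymes, and the practical has the same endpoint.

That leaves the cysteine itself. A single surface change is unlikely to disturb the pocket, and the titration tests directly whether it has. Three independent preparations should expose a severalfold shift, while the purity, activity and solvent controls cover the ordinary alternative explanations. The manual's statement concerns this purified enzyme in this reaction, so questions about drug entry or survival of bacteria don't arise.

Yes, I am confident the lab would consider this enough. The experiment measures the very behaviour that students will be asked to observe, under their conditions. Go ahead as planned and, if activities and IC50 values agree closely, describe the variant as novobiocin-sensitive in the course manual.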